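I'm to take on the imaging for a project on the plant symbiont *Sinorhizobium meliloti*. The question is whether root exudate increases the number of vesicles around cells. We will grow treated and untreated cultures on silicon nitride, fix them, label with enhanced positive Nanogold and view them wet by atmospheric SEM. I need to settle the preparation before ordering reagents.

Clear cells won't tell me that vesicles are showing. In *Flavobacterium johnsoniae*, this label leaves released vesicles indistinct until modified NCMIR counterstaining follows it. That isn't established for my species, so I'll first compare a vesicle-rich strain with and without counterstain.

After enhancement, one set gets a wash in pH 7.4 buffer containing 0.15 M cacodylate and 2 mM calcium chloride. It then spends 20 minutes in that buffer with 2% osmium tetroxide and 1.5% potassium ferricyanide, 20 in filtered 1% thiocarbohydrazide, and 30 in 2% aqueous osmium tetroxide, all at room temperature. A night in 2% uranyl acetate at 4 °C and 2 minutes in 0.4% lead citrate complete it. I'll need the fume hood, double-distilled water for rinses between treatments, and glucose solution for imaging.

I'll also stain cell-free medium, including the exudate. Particles there, or no vesicles in either set, will send me to negative-stain TEM.

I'm ordering all the reagents. If only the counterstained set shows vesicles and the blank is clean, every experimental dish gets the full sequence.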